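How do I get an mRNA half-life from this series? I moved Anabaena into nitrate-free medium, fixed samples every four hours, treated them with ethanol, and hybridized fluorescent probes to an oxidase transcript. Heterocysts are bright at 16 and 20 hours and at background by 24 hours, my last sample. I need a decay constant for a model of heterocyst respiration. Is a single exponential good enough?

Best answer: Don't fit that drop yet. Heterocysts can go blank around 24 hours and label again by about 48, probably because their new envelope temporarily keeps probes out. Your constant could describe loss of access. Extend the series through 48 hours, including intermediate samples, since timing may differ in your strain. Identify mature cells by thick envelopes and weak pigment fluorescence, rather than assuming late positives are new proheterocysts. At 24 hours, test access with a ribosomal RNA probe and measure the transcript independently. Even a confirmed decline gives a half-life only if you account for ongoing transcription.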